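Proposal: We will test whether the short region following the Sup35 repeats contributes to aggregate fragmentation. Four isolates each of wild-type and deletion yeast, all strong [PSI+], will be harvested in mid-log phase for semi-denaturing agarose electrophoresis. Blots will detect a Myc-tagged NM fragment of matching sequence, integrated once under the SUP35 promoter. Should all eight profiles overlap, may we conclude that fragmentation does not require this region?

Review: Every isolate carries a detection reagent in contact with the working machinery. Such reagents can shift a process without visible harm, and replication merely repeats the shift. In paired recordings from rat hippocampal slices, clean traces can miss many connections, possibly because nucleotides leaking from the approaching pipettes quieten the synapses beforehand.

Your counterpart to the pipette solution is Myc-NM, and it too produces a false absence. The deletion alone slightly enlarges aggregates, but the difference disappears with the fragment, possibly because it recruits chaperones more readily. You would dismiss a real fragmentation defect.

One copy, the native promoter and matching sequence do not make this fragment inert, so overlap would mean only "no detectable difference in the presence of NM". Please base the claim on wild-type and deletion strains without it, compared at matched protein levels. If you need Myc, insert it between M and C in matching full-length Sup35, and show alongside the untagged pair that the shift keeps its direction and approximate size.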